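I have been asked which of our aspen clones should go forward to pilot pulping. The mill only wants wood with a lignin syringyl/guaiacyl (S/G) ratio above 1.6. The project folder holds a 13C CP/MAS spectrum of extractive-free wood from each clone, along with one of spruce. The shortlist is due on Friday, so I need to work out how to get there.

A cutoff demands absolute ratios. Subtracting spruce would rank the clones roughly correctly but about halve S/G and narrow its spread, probably because spruce's own 153 ppm shoulder removes real S signal. I would reject good wood.

Instead, I'll fit one representative spectrum with S at 153 ppm and G at 148.5 and 146.5 ppm, lock positions, widths and shapes, and vary only amplitudes between clones. S area over summed G area should match HSQC much better. Labs report mixed results, so I'll check borderline clones by HSQC before sending the shortlist.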